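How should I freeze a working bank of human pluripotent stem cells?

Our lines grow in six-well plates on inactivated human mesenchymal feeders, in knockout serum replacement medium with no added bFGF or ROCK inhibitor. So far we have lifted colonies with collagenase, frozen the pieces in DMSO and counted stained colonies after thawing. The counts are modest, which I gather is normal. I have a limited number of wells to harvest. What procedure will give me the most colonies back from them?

A colony count after thawing is the product of two things: how many pieces you froze and the chance that each one grows. The advice to preserve clumps considers only the second. A well yields far more single cells than clumps, and single cells may take up cryoprotectant more evenly. That is a plausible reason why, on your feeders without added bFGF, Accutase single cells can return more colonies than collagenase pieces, even without ROCK inhibitor.

So freeze single cells, and resist adding bFGF at the thaw. On these feeders it suppresses their recovery, and higher doses do more harm.

1. Use cultures that have spent several passages on these feeders without added bFGF.
2. Rinse with PBS, add 1 ml of Accutase per well and incubate at 37°C until the colonies disperse easily. Try nine minutes, although that time is not optimized for freezing.
3. Pipette gently to single cells and add about 4 ml of medium.
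4. Strain out aggregates, count, and spin at about 200 × g for five minutes.
5. Freeze one well per vial by your normal DMSO procedure.
6. Thaw onto fresh mesenchymal feeders and leave bFGF out for the whole recovery. Omitting it for just two days helps only partly.

The evidence is thin and gives no reliable fold gain, so first freeze matched wells both ways. Thaw each into triplicate wells, using as little as a twelfth of a vial per well. At about day 12, count alkaline phosphatase-positive colonies that look undifferentiated, and calculate:

Yield per harvested well = mean colony count ÷ fraction of a harvested well seeded into each recovery well.

Check pluripotency markers and karyotype afterward, because single-cell handling can select abnormal clones. Long-term quality after thawing is not established, and you should not assume the benefit extends to mouse feeders or feeder-free plates.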